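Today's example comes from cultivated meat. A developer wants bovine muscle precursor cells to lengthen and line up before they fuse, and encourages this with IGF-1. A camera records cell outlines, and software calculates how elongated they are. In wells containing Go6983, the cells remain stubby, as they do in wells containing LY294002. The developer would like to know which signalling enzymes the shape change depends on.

A quick answer of "PKC and PI3K" would count two requirements where there may be one, and that one need not be a kinase. Effects on L-type calcium channels have been reported for both compounds. You could repeat the assay, prove the cells alive and watch substrate phosphorylation fall, yet still blame the wrong proteins, because a drug can do two things at once.

What separates the explanations is a second inhibitor with unrelated chemistry for each kinase. Take wortmannin for PI3K. Stay at or below 1 µM, top it up as it breaks down, and follow phospho-Akt. If it also stops elongation, PI3K gains real support, which is entirely possible here. If cells lengthen with the pathway shut down, distrust the first hit. Treat PKC likewise.

On that same plate, titrate nifedipine and diltiazem to challenge the channel directly, and add PMA without IGF-1 to see whether activating PMA-responsive PKCs suffices.

Finally, immature muscle cells may lack working L-type channels, and heavy doses of blockers are unselective. Measure calcium entry and use knockdown before believing the channel story.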